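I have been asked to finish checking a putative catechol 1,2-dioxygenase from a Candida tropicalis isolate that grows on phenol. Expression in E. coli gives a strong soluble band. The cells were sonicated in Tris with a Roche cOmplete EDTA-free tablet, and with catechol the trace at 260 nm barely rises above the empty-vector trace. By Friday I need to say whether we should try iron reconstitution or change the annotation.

A lysate rate reflects the buffer as well as the gene, and cOmplete EDTA-free can almost abolish yeast catechol 1,2-dioxygenase activity. Iron and annotation must therefore wait. I will split a fresh pellet, lyse it cold with and without the cocktail, omit EDTA, and assay immediately, since freezing or storage can also erase activity. Sensitivity is known for only one enzyme, so I will also add cocktail to some untreated lysate at the original dose and exposure time. If activity appears on omission and falls on addition, I will score the gene functional.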